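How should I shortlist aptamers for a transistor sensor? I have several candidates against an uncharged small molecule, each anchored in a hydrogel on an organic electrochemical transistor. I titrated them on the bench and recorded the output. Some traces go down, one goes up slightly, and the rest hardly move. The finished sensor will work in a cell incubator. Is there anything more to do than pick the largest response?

**Best answer:** Yes, repeat the screen across temperatures before you discard anything. With an uncharged target, the transistor senses the rearrangement of the charged DNA upon binding. Temperature sets the shape from which that DNA starts. Your bench winner could therefore go quiet or respond backward in the incubator, while a flat candidate could come alive.

Try 18, 21, 25, 30, 35 and 37 °C, and include your working medium. At every setting, wait for a steady baseline, then step up the concentration about every 15 minutes. Run triplicates and a nonbinding strand, and compare amplitudes only within a device.

Fit the output change S against concentration c as S = Smax·c/(K + c), letting the plateau Smax take either sign. Keep any candidate with a repeatable dose response in either direction where you can operate, and use the Smax and apparent dissociation constant K measured there. Simply rezeroing in the incubator cannot correct the curve.

The evidence for reversal is limited to cortisol aptamers in buffered saline, so let these titrations establish how yours behave.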